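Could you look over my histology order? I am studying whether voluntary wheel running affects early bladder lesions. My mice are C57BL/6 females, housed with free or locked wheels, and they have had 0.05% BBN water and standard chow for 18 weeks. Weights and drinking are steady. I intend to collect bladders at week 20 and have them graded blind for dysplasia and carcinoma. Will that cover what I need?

Lesions form where BBN's urinary metabolites injure the lining, and strain and sex influence the site. Had these been BALB/c females on chow, I would expect carcinoma of the renal pelvis or ureter, with wasting and early deaths that bladder slides could not explain. Yours are C57BL/6 females, in which the bladder is the expected site, so place the order as written. Continue welfare checks, harvest at week 20, section every bladder alike, and compare the blinded grades between groups. Females of this strain progress slowly, so advanced tumors may be scarce.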